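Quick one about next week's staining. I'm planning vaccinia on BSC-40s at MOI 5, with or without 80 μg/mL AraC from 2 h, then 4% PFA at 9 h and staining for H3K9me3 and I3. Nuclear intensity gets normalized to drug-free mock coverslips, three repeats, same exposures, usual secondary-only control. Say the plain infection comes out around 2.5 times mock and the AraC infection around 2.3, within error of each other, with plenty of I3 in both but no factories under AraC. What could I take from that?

Let's follow one cell. At MOI 5 it is almost certainly infected, and for two hours it makes early viral proteins, including I3. Then AraC arrives, around the time viral DNA synthesis gets going. Early expression continues, but genome amplification stops, and intermediate and late expression largely fail with it. At nine hours we fix the cell in that state. Plenty of I3 without factories is just what we'd expect.

Could some replication have slipped through before the drug took hold? A little might, but it would have to drive almost the whole chromatin response while leaving no visible factories. With this much AraC present for seven hours, that is an unlikely explanation.

Our cell's own polymerases feel the AraC too, and we're normalizing to drug-free mock. Could replication stress raise H3K9me3 and stand in for a lost viral effect? It would have to more than double the average nuclear signal within seven hours, acting mainly on the cells in S phase, and happen to land almost where infection does. A modest contribution is possible, but that much is unlikely. We'd also expect a distinct bright subset of nuclei, whereas a viral effect should shift most I3-positive cells. An AraC-only coverslip would cheaply put a number on it, though the interpretation probably won't change.

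So we can take it that vaccinia raises nuclear H3K9me3 staining, and that most or all of the rise occurs without viral DNA replication, factories or normal post-replicative gene expression. That points to an early event, most likely an early gene product, although incoming virion components or the cell's response to them could also do it. We shouldn't read anything into 2.5 versus 2.3, or claim that they are exactly equal, and I3 here marks infection without being implicated as the cause.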